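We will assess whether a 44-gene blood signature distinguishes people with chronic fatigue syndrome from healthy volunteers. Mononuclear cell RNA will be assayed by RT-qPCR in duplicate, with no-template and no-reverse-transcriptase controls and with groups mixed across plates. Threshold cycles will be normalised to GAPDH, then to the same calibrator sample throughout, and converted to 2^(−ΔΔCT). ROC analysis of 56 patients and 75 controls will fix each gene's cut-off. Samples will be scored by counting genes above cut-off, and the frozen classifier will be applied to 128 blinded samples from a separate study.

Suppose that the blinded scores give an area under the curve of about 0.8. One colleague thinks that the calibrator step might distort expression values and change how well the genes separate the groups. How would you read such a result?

I start with what the instrument measures, which is the cycle at which fluorescence crosses a threshold, reflecting the starting amount of template. Subtracting GAPDH gives each person a ΔCT. Subtracting the calibrator's ΔCT then removes the same number from everyone for that gene, which after exponentiation amounts to multiplying all values by one positive constant. Nobody changes rank, so the gene's ROC curve is identical. Its cut-off rescales by the same factor, leaving the same people above it and the gene counts unchanged. To matter, the calibrator would have to differ between samples or between training and validation, and here it is the same throughout. If it is remeasured on each plate, it could add some plate noise, but mixing the groups keeps that from favouring either.

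Next I ask what else could produce the signal. The controls cover reagent contamination and genomic DNA, but a group difference in GAPDH or in the mixture of mononuclear cells could move many genes together. That is plausible, and it would affect the biological explanation, although the samples would still be distinguishable. For a pure handling artefact to explain the result, patients and controls would need to have been processed differently, in the same direction, in both studies. Nothing described suggests that.

If there were no reproducible difference, I would expect fitting 44 cut-offs to flatter the training data, but the frozen classifier would fall to about 0.5 on the blinded samples. With reasonably balanced groups among 128 people, an area of 0.8 has a rough 95% interval of 0.72 to 0.88, well clear of that.

I would read the result as real, moderately good discrimination in an independent sample, with a randomly chosen patient outscoring a healthy volunteer about 80% of the time. The calibrator neither created nor distorted that separation. Whether the signature distinguishes chronic fatigue syndrome from other fatiguing illnesses would need those comparison groups.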